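Whenever a usual characteristic is treated as a necessary one, the exceptions go uncounted, and the characteristic appears more universal than it is.

Genome assembly provides an example. Fragments used to bridge gaps are often required to match their neighbours right to the end. A fragment representing repeated DNA, however, may end in sequence from just one copy. It is then refused at other places where it belongs.

Cell counting provides another. Thetis cells of the mouse immune system are recognised by the protein RORγt, but one subset makes very little. In young animals, insisting on this marker removes many true members, while every cell counted seems to confirm the definition.

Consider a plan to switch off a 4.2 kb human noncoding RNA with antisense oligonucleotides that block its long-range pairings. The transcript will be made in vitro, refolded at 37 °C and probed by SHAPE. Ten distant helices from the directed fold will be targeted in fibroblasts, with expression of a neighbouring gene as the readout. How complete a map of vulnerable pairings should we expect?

Targets qualify here through one characteristic, so omissions will cluster among those without it. Low reactivity stands where the perfect overlap and the marker stood. Because SHAPE restraints portray the dominant refolded conformation, they can conceal functional pairings, probably those requiring proteins or existing only momentarily. Expect a possibly incomplete map, whose hits misleadingly suggest that only stable helices are vulnerable. The evidence is too limited to say how incomplete.

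Unlike an overlap rule, this one may not yield to mild relaxation. Small parameter changes and suboptimal sampling can leave the same pairings missing.

Compute a second fold from thermodynamics alone, with no maximum pairing distance in either run. Distribute the ten targets among shared helices and those exclusive to each fold, ranking each class separately. Keep thermodynamics-only targets even when a strand is reactive or lies in a local hairpin. Since an oligonucleotide may also displace a protein, confirm each hit by disrupting either strand and seeking rescue in the compensatory double mutant.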